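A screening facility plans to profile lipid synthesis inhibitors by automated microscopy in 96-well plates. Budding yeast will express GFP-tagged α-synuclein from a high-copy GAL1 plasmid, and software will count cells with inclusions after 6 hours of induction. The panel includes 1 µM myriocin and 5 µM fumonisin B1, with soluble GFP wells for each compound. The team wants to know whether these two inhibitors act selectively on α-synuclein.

**Why would diffuse soluble GFP fail to prove selectivity?**

It misses effects that depend on membrane attachment. Both inhibitors drive GFP with a short plasma membrane anchor into inclusions in most cells, as they do α-synuclein.

**Which wells should be added?**

Add GFP ending in the Ras2 tail, with each inhibitor and with solvent alone. Keep the soluble GFP wells, and express all three proteins at similar levels.

**How should a compound be classified if anchored GFP and α-synuclein respond similarly?**

Record that it causes inclusions of both proteins, and do not label it selective for α-synuclein.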